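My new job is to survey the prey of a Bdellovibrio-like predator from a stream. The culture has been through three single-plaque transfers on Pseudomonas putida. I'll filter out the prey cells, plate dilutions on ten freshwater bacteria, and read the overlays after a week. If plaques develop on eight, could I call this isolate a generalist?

The only evidence that I have a single predator is that someone kept picking single clearings. A clearing shows that something multiplied there, without saying what, or how many kinds. When several consumers travel together, their diets get recorded as one.

Eight positive lawns might thus reflect two narrower predators, or a predator and a phage that also passes the filter. Either would make my isolate look less choosy than it is.

Phage stocks can contain two unrelated members after three plaque purifications, though the cause is uncertain. I can only suspect the same of this culture, but for now the prey range would be the culture's.

I'll sequence the filtrate I actually plate, assemble de novo, and inspect every well-covered contig that isn't prey DNA. Electron microscopy should help reveal different cell types or phage particles. Tape measure gene lengths could help pair genomes with particles if two phages with distinct tails turned up, but can't sort bacteria. Before writing "generalist", I'll use genome-specific PCR on plaques from all eight lawns, with uninoculated controls, to see whether one predator accounts for them.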